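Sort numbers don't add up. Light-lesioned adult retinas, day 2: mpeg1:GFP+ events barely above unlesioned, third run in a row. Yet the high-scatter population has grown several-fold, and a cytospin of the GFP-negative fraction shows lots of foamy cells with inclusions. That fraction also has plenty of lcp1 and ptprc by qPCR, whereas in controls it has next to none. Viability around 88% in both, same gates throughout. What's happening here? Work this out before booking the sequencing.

My best bet is that the macrophages are there but have turned down mpeg1:GFP or not yet switched it on, so I'm sorting them into the negative fraction. Foamy cells plus lcp1 and ptprc fit that, and sequencing only GFP+ cells would miss much of the response. An mpeg1 reporter can label healthy retina well yet miss macrophages just after a destructive lesion, though that's less certain for light damage and this line.

I'll run one pilot first:

1. I'll compare against lesioned wild-type retina, since autofluorescence could mask dim GFP, and check that my scatter and singlet gates keep large cells.
2. I'll sort the high-scatter GFP-negative cells for qPCR of mfap4, csf1ra, mpeg1.1 and gfp, adding mpx for neutrophils and rlbp1a for phagocytic Müller glia.
3. I'll stain cytospins and sections for L-plastin to count what GFP misses, checking identity with Mpx and H&E.

If they're macrophages, I'll collect both populations with a 100 µm nozzle, without assuming GFP separates resident from recruited cells. If they won't separate cleanly, I'll do single-cell sequencing on all live cells.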